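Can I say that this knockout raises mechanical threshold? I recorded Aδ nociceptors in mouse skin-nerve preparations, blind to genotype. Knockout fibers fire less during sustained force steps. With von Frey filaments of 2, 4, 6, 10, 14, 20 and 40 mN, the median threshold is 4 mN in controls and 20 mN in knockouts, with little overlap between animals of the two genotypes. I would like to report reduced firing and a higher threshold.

Your medians lie four filaments apart. Filaments mislead when matching medians are taken to mean that threshold was spared, because a substantial rise can hide between neighboring forces. That claim would require measuring force at the first spike during a continuous, feedback-controlled ramp. Here the filaments have already resolved the shift, and rounding up to the next one in your set cannot create a fivefold difference. Go ahead with your usual comparison, accounting for fibers from the same mouse, and report both findings. Give the threshold ratio with its confidence interval and list the filaments used.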